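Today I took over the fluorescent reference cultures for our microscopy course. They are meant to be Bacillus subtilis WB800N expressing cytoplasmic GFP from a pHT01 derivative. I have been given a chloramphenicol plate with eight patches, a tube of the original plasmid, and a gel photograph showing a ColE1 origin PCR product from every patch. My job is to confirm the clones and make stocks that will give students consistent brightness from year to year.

If I signed these off now, I could be labeling cells as plasmid carriers when they contain no free plasmid. WB800N has an old pBR322-derived construct integrated at ispA, although its usual genotype does not say so. That supplies the ColE1 origin, bla, much of tetA, and cat interrupted by neo. I should therefore expect the same photograph from untransformed cells.

The plate does not settle it either. Competent cells take in linear single strands and generally need a rare multimer to rebuild a circle. Recombining with matching chromosomal DNA gives them another way to become resistant. A marker-only clone would be dark, and one with an integrated cassette might be dim.

I would prefer to rebuild in KO7, which lacks these remnants. If the course has to keep this host, I will work in this order.

First, I will restreak the candidates and revive the parent as a control for every test. I will run PCR across a vector-GFP junction, remembering that an integrated cassette also passes. I will then patch onto neomycin. Lost resistance would suggest that vector cat replaced the interrupted copy, but retained resistance clears nobody.

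Next comes the decisive part. I will give the cells 1 mg/mL lysozyme for 30 minutes at 37 °C, miniprep them, and run uncut and digested DNA next to the original. I need free plasmid and the whole fragment pattern, both missing from the parent. If there is too little DNA, I will transform E. coli and digest several recovered plasmids. That counts for less, since rare excised circles can transform too.

I will freeze only passing clones and repeat the check after induction or any fading. I do not know how often integration happens, so dimness alone will not diagnose it. Should an additional integrated copy matter, I will test chromosome-vector junctions or assemble the genome de novo, since reference mapping alone misses foreign DNA.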